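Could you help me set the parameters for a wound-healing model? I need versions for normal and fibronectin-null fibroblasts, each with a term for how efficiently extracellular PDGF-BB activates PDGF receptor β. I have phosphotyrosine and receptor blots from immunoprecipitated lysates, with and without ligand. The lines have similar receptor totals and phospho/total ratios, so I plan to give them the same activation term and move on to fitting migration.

Measure surface receptor before sharing that term. Matrix loss can change how much receptor PDGF reaches despite equal totals, so matching ratios could conceal different efficiencies, and your migration fit would inherit the error.

Label parallel, unstimulated dishes with membrane-impermeable biotin, capture with streptavidin, and quantify receptor against a stable surface control. Within each replicate, express this value (S) and vehicle-subtracted phospho/total (R) relative to normal cells. Since totals match, R/S indexes activation per surface receptor. Report all three, using S to constrain accessible receptor, R/S to guide efficiency, and R to check net phosphorylation.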